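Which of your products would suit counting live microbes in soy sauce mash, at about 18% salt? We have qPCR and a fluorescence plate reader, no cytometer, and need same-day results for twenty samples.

I don't sell products, but I'd choose viability qPCR with PMA or PMAxx, both available from Biotium. You will also need a blue LED illuminator, a bead-beating kit such as Qiagen's DNeasy PowerFood, and bacterial and yeast assays. Twenty samples in a day is realistic once validated.

Salt weakens dye binding and the brown colour blocks light, so washing matters more than brand.

1. Homogenise 5 g of mash in 45 mL of sterile 10% NaCl in a filter bag.
2. Pellet 1 mL at 10,000 g for five minutes and wash twice. In a pilot, compare washes at 1, 3, 5 and 10% salt, choosing the lowest that preserves plate counts, since osmotic shock can make live cells look dead.
3. Resuspend in that solution and split, leaving half undyed. Give the rest 25 µM PMAxx, ten minutes in darkness and 15 minutes of light.
4. Extract both halves, adding a control DNA spike to reveal inhibition.
5. Run bacterial 16S and fungal assays, or specific ones for Tetragenococcus halophilus and Zygosaccharomyces rouxii if you are following the fermentation.
6. Convert to cell equivalents per gram using counted cells taken through the same procedure.

Include heat-killed mash in each run and aim for a shift of at least six or seven cycles. If it falls short, dilute further or repeat the dye step. Older mash holds plenty of dead-cell DNA, so this control also shows the lowest live count you can trust. Before routine use, compare several batches with colony counts on salt-supplemented agar, because PMA measures membrane integrity.

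If you only need an overall activity trend and your reader also measures luminescence, Promega's BacTiter-Glo ATP assay on washed cells is quicker, though it cannot separate yeast from bacteria. I'd skip fluorescent live/dead plate assays, as mash particles and background fluorescence make them unreliable.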